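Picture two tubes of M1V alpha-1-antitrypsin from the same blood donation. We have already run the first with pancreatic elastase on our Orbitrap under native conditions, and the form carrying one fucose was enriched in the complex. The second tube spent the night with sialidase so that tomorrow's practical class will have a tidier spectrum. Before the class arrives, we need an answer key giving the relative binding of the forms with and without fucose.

Your key should say that they bind equally. Yes, the fucose survived the night, but we think it works like a hinge, steering the sialylated glycan ends toward the reactive loop. Cut off those ends and the advantage goes, so copying the first tube's answer would exaggerate it. Check by giving both tubes the same limiting elastase dose and comparing complex-to-free ratios in three independent runs. Expect two distinct values before sialidase and one shared value afterward. Whenever you tidy a spectrum enzymatically, retest function for that particular protein and variant.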